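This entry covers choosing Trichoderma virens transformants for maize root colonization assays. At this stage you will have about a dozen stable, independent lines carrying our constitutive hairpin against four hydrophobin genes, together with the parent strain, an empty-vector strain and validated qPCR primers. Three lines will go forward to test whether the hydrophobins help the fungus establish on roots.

Most people would screen plate cultures first, but genes silenced there can escape or exceed wild type on roots.

1. Inoculate maize with every candidate and both controls, at least in triplicate, because selection must reflect the assay's conditions.
2. Harvest early and established colonization, because some genes rise late.
3. Normalize each target to fungus-specific references and compare it with the parent on roots that day, because the baseline shifts too.
4. Keep lines with all four targets reduced, because averages conceal escapes. If none qualifies, redesign the hairpin or narrow the claim.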